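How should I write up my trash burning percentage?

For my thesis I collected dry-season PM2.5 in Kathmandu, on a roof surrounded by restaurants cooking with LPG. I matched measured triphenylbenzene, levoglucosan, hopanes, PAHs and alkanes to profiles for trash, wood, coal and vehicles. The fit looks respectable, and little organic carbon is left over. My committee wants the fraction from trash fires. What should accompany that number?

Your roof is surrounded by LPG burners, yet none of your profiles represents them. Fix that before writing up.

Burning gas releases little organic carbon, but that carbon can be loaded with PAHs. Your mass balance currently has to obtain those PAHs from other sources, and it takes a lot of trash smoke to replace a little gas exhaust. Having triphenylbenzene in the fit offers only partial resistance. Your trash figure could be around one and a half times what you would get with gas included, and your small leftover could be a symptom.

Add an LPG profile, or natural gas if none is available, even though no compound uniquely identifies it. Leave the other settings alone. Put the two solutions side by side, showing all sources, unassigned carbon, R², χ² and modeled versus observed triphenylbenzene. An overshoot in the original points toward trash taking up another source's emissions. The overall statistics may be almost indistinguishable.

Give your committee the estimate with gas, plus the difference between runs. My multiplier is only loosely established, whereas that difference applies to your site.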